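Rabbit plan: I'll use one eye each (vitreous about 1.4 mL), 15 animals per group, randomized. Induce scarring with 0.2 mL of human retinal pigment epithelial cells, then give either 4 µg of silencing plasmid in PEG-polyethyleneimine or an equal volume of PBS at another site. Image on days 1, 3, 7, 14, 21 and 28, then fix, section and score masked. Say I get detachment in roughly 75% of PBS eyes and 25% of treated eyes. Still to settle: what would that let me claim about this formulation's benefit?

Both groups receive the same cells, punctures and fluid volume. Adding 0.2 mL or more to a 1.4 mL vitreous will raise pressure sharply, but aqueous outflow should restore it within roughly an hour in both. To confound the comparison, the particles would have to cause a sustained pressure difference, which is unlikely from micrograms of material.

The groups do differ in polymer and DNA as well as silencing sequence. Assuming N/P near 10, the polyethyleneimine amounts to roughly 5 µg, or 3 µg/mL once dispersed. With PEG shielding and a separate injection site, wholesale killing of the inducing cells is unlikely. Smaller carrier effects remain possible, but these are part of the formulation being tested.

The result would support the claim that this formulation, given at induction, reduces detachment relative to PBS through day 28 in this model, by about 50 percentage points or two-thirds. Counts of 11/15 against 4/15 give a two-sided Fisher p of about 0.03, with considerable uncertainty in effect size. Attributing the benefit specifically to silencing would additionally require a scrambled-plasmid group and evidence of knockdown.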